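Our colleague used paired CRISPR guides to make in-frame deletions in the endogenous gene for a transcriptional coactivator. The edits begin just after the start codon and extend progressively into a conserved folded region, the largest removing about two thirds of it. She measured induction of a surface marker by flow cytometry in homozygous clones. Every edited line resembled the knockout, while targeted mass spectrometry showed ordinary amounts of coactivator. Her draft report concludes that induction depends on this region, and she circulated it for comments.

The report needs one more kind of allele before it can make that claim. Editing the native locus avoids overexpression, but each of these proteins still contains an incomplete fold. That remnant could inactivate the coactivator, which might work again if the region were entirely gone. Peptide counts cannot exclude this, and neither can agreement among overlapping edits.

She should locate the region's far boundary using structure predictions and conservation, then make in-frame deletions reaching two or three positions just beyond it. She should verify the transcripts and protein levels, and add a reciprocal allele that keeps only the front portion.

For independent clones of each allele, she should calculate 100 × (edited signal − knockout signal) / (parental signal − knockout signal) and plot this against deletion length. The staining must resolve faint induction, because any recovery may be partial.

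Restored induction would make the region dispensable in this assay, at the efficiency observed. Failure at every boundary, with abundance and partner binding preserved, would strengthen her claim. Meanwhile, the draft should describe the requirement as unresolved.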